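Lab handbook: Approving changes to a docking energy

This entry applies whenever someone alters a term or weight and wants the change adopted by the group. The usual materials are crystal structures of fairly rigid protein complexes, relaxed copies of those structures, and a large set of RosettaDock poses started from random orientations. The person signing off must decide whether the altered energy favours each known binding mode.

Generate competing poses by replica exchange before refining anything. Even 100,000 random starts can miss deeper false funnels, and split-half agreement cannot expose what both halves missed.

1. Run four independent low-resolution, rigid-body simulations, swapping among three temperatures, so trapped poses can unbind and settle elsewhere.
2. Remove the hottest level and interchain scores above +10. Refine all survivors, because coarse rankings mislead.
3. Refine the native identically, so interface energies are comparable.
4. Approve only if simulations converge and the native basin is clearly lowest. Approval is provisional, because coarse scoring can hide minima.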